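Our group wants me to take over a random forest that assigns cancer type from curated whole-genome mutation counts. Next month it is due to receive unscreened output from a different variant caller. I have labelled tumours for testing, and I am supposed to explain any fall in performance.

Forests suffer on unfiltered calls too, and I should not presume the damage is evenly spread. Removing one artefact can recover roughly four-fifths of the loss, although that figure belongs to one attention network and pipeline.

With my forest and tumours unchanged, I will compare accuracy on raw calls, fully filtered calls, and raw calls missing just one class's rejects. I will start with whichever substitution and context most exceeds its training frequency, then try others if needed. Any class explaining most of the loss gets permanently blocked, and routine predictions get every filter.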